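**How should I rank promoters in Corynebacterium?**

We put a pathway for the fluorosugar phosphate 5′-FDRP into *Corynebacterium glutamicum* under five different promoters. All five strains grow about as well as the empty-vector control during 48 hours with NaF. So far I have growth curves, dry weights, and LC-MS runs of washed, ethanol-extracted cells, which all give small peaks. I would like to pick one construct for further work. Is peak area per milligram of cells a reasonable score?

**Best answer**

Score the product in the whole culture. Your present numbers describe what the cells retained, which could put the promoters in the wrong order.

One expects a phosphate to stay inside, yet fluoride-fed *Pseudomonas putida* leaves most of its 5′-FDRP in the broth. Fluoride also damages its membranes without spoiling the growth curve. That knowledge is limited to one host, and your organism has a very different envelope, so find out directly.

1. Repeat the cultures in triplicate and save the cell-free broth, which is the most important change. Collect broth and cells before adding NaF and near 2, 24, and 48 hours.
2. Make standards in spent broth from the empty-vector strain, extending well below 1 µM. A dilute product can still be the largest pool because the liquid volume is so great.
3. Keep the washes. Spike spare pellets before extraction, and spike the liquids too, to learn what fraction you recover. Uncorrected pellet losses exaggerate the share outside.
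4. Calculate each amount as concentration × volume ÷ recovery, on a common culture volume. Call the broth M, the wash W, and the pellet P.
5. Rank promoters by (M + W + P) ÷ dry weight. The extracellular share is M/(M + W + P). For an unquantifiable pellet, use its quantification limit and call the share a minimum.
6. Measure the precursor 5′-FDA separately in each fraction, since it may be distributed differently.
7. At 24 hours, compare propidium iodide fluorescence per OD in a producer and the control, each given NaF, equimolar NaCl, or nothing. A rise confined to NaF indicates fluoride-associated damage.
8. Assay a cytoplasmic marker inside and outside. An external share like the product's suggests lysis. A much higher product share leaves export, small-molecule leakage, and intracellular breakdown open.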